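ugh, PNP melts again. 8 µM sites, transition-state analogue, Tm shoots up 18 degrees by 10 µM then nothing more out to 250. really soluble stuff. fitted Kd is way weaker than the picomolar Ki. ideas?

Fitting the plateau is probably making your Kd too weak. With 8 µM sites and picomolar affinity, nearly every molecule binds until the sites fill, so the bend near 10 µM measures your protein concentration. Equilibrium Tm should keep climbing with free ligand, so the fit reads your flat stretch as weaker binding. The inhibitor may dissociate too slowly to equilibrate during heating. Affinity at Tm can also be much weaker than at your kinetics temperature.

Check that you aren't hitting the top of the scan, and look at the raw curves around 2 to 6 µM. Two peaks trading size would support separate free and bound populations. Then run 0, 10 and 250 µM at 0.5 and 2 °C/min, after an hour's preincubation with phosphate held constant. A higher Tm on the faster ramp points to kinetic control. Dropping to 1 or 2 µM sites should move the bend accordingly.

Confirm the active site concentration and sample densely from 4 to 16 µM. Use a thermodynamic ligand-depletion model with the unfolding enthalpy, heat capacity change and binding enthalpy fixed. Make it pass through the ligand-free Tm and first saturated point, plotting the remaining plateau without fitting it.

This remedy is empirical and needs validating for PNP. If you know how pH affects affinity, repeat where binding is weaker, using that condition's unfolding parameters. The pH-corrected Kd values should agree within about twofold. For an independent Kd, use displacement ITC against a weaker ligand of known affinity. Until then, report tight, roughly stoichiometric binding and keep the Ki, provided it accounted for slow onset and enzyme depletion.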